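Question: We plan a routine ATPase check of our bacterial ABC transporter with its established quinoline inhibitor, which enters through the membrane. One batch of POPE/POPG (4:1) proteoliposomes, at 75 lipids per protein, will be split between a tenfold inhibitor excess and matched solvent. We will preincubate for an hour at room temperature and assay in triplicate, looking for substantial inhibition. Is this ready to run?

Best answer: Variable reconstitution efficiency is the usual concern, but splitting one batch removes it from your comparison.

A modest dose aimed at a buried site does raise a question, because surroundings that exclude a reagent make its target seem insensitive. With this inhibitor, DMPC/DMPA can push the requirement to about 300 molecules per protein, possibly by limiting penetration, so that ten would do little.

That problem depends on the lipid mixture, however, and yours is native-like POPE/POPG, in which a tenfold excess is enough for this protein and compound. Go ahead as written. Keep the dose and the one-hour preincubation, and express the treated rate as a fraction of the solvent control.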